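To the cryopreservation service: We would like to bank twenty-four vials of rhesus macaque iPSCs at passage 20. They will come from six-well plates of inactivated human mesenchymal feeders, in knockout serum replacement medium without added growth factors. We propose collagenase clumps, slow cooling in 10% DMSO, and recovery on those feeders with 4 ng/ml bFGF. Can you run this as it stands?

Your request pairs a standard freezing routine with an unusual way of growing cells. Routines carry assumptions from their original setting, and their protective steps may become costly elsewhere.

Here those steps are keeping clumps and adding bFGF, and either might reduce the colonies you get per vial. Human pluripotent cells grown your way recover better from Accutase single cells than from collagenase clumps, probably in part because there are many more potential founders. Added bFGF suppresses their recovery. For macaque cells, this is only a suspicion.

Please send matched wells first. We will freeze half as clumps and half as strained single cells, after about nine minutes in 1 ml of Accutase at 37°C. We will thaw each in triplicate, with and without bFGF. Undifferentiated colonies per harvested well at around day 12 should show which method to use, subject to normal markers and karyotype.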